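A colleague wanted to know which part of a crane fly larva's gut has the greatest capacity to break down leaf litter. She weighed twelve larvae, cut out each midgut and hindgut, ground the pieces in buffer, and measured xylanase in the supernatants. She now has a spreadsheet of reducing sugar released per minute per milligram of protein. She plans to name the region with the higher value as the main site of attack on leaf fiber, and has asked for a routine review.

These values cannot yet support that conclusion, because each homogenate mixes enzymes that surround the food with enzymes in the gut wall. Midgut leaf fragments travel inside the peritrophic membrane, where enzymes held by the epithelium probably cannot reach them. If the wall supplies most of the midgut's activity and little of the hindgut's, the ranking can reverse. Dividing by protein does not remove that contribution.

She should slit fresh segments in cold buffer at each region's pH, open the peritrophic membrane, and rinse out the contents without scraping. Contents and walls go into separate tubes before grinding. After centrifuging, she should also extract the pellets with mild detergent, since enzymes can cling to food particles. She can then scale each rate to its full extract volume, add the two extracts, divide by body mass, and compare the contents within each larva.

Evidence for such reversals is thin and comes from a beetle. If contents supply a similar share of total activity in both regions of her larvae, whole segments will rank them adequately.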